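Dear colleague,

A psychologist would naturally assume that a score which agrees across two halves of a session will hold next week. Yet when people are directed to attend to whole shapes or to details, their bias passes the first test and does poorly on the second, probably because a temporary state colours both halves.

Geneticists meet something similar. With one sequence per species, several three-species analyses can all support weak interbreeding, while a fuller analysis rejects it. The reason is uncertain, and neither verdict is proven right. In both fields, agreement inside a narrow design promises little outside it.

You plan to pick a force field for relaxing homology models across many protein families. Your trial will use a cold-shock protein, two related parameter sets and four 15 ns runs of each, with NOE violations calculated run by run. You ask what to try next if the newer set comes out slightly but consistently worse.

That consistency would arise within one test case, and repeats are blind to whatever the case itself contributes. Your protein is the single session, or the small species set, and your runs are the agreeing halves. Since protein-to-protein variation can be larger than the gap between force fields, you might discard a set that serves most families well.

Begin with two matters peculiar to NOEs. They are ensemble averages, so pool the four runs before scoring, or differing conformations will inflate the violations. Then read down the largest ones. A single misassigned aromatic ring can account for the worst of them. Apply any defensible correction to both sets, and keep both results.

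Next, widen the trial to dozens of ligand-free monomers in triplicate, adding hydrogen bonds, J-couplings and surface area. Use mixed-effects models with force field fixed and protein random, and accept a winner only if it survives dropping each protein in turn and the other metrics don't contradict it.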